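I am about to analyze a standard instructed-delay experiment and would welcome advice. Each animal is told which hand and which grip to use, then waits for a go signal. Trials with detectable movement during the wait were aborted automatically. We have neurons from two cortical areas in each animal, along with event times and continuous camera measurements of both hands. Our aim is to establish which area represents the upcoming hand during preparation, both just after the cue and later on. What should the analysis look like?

Begin with the camera data. Testing firing rates straight away assumes that accepted trials are free of movement, yet twitches below even a 1–2% video threshold can differ by instruction and may create brief tuning after the cue. The first four steps matter most.

1. Subtract pre-cue reference values from each hand's luminance and centroid traces. A reference taken during the cue can conceal the earliest motion.
2. Within each animal's accepted trials, predict the instructed hand from those traces by cross-validated linear discriminant analysis. Cover the cue and delay, and test against shuffled labels. Repeat for grip to see whether it is affected too.
3. View the hands individually, as the bias may lie in only one, and line up any deflection with the neural tuning.
4. Ask whether the tuning exists in animals whose motion says nothing about the hand. Those animals carry your planning claim. Wherever motion is predictive, label the tuning as possibly related to movement, remembering that the link is correlational.
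5. Should the animals differ, separate each area's activity by task factor with demixed principal component analysis. Fit individual and pooled data with cross-validated regularization, extracting enough components for most of the variance, such as 30.
6. Join each component's condition time courses end to end. Retain a pooled component only if it matches some component in every animal at |r| ≥ 0.6, and confirm that neighboring cutoffs give the same conclusions.
7. Measure tuning again on FDX, where X is one animal's centered firing rates and D and F are its neurons' retained decoder and encoder weights.
8. List what was dropped, how much variance it held and which animal contributed it.

State two limits in the paper. Cameras miss isometric contraction, which needs electromyography. The filtering also partly manufactures agreement, since it discards true differences between animals while sparing artifacts common to all.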